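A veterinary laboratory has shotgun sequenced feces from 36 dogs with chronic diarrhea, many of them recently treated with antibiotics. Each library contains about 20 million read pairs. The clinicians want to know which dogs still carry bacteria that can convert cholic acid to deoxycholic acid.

Reads assigned to a bai gene come from true pathway carriers plus bacteria with similar genes. Because baiA, baiB, baiCD, baiF and baiH belong to large enzyme families, the second source can plausibly supply all five at once. In human short bowel stool, all five can appear with almost no secondary bile acids. Summing them or requiring agreement therefore preserves the error.

The call must rest on a more specific gene, baiE. Finding it with baiG or baiI means positive, and missing all three means negative. Inspect other patterns, letting baiE decide if necessary, since some producers lack a supporting gene.

True reads, however, only count if they resemble a reference. Include Bai proteins from Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea AM58-8, Eubacterium c-25 and the canine producer Peptacetobacter hiranonis, with homologs as decoys. Start at 80% identity over 30 residues and two independent fragments per gene. Loosening thresholds instead can admit baiE-like genes from outside complete operons.

This rule rests on limited human evidence, so check it against fecal bile acids in several dogs.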